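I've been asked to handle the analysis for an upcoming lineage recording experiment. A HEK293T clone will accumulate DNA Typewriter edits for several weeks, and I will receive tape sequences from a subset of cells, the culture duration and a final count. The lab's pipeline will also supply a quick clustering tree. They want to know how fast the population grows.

That ready-made tree is the thing to watch. It will probably be UPGMA, and I'd naturally want to polish its branch lengths with SciPhy. For these cells and this recorder, doing so inflates constant-rate growth more than twofold. The damage comes through the new branching times, for reasons that remain unclear.

So I'll return to the tapes and let SciPhy in BEAST 2 sample topology and times jointly, with per-tape editing rates, unequal insertion probabilities and the origin held at the duration T. A thousand cells needs around a fortnight, and I'll subsample anything larger.

The sampling fraction stays a free parameter. Plugging in sequenced over counted cells would shave off about a sixth of the growth rate and imply a tenth of the population.

Should the deadline rule this out, I'll take UPGMA on order-aware distances, scale every branch by T/root height, and fit birth-death-sampling on those fixed times. That runs only slightly high for growth, though I can't trust its node dates.

Before sending the net rate r, I'll set exp(rT) beside the count and ln(2)/r beside the usual HEK293T doubling time.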